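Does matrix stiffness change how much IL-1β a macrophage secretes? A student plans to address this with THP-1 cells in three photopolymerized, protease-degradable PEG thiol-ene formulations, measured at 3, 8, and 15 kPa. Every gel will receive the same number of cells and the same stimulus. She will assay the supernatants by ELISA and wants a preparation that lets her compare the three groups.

Start with what produces an ELISA reading. Ignoring cytokine retention and any contribution from monocytes, the amount collected is roughly

A = N × s × f × q,

where N is the number of cells cast, s is the surviving fraction, f is the fraction of survivors that are macrophages, and q is output per macrophage. The student wants q, but equal loading fixes only N.

Differentiating on plastic beforehand seems to fix f too. Unfortunately, it puts s at risk, because THP-1 macrophages can fare badly in polymerizations that monocytes tolerate. Radical sensitivity is suspected, although detachment injury or unsuitable ligands may contribute.

Since f can be raised after casting, whereas dead cells cannot be recovered, she should encapsulate monocytes and then differentiate them. Each step follows from a term.

1. To protect s, suspend untreated cells at 5 million/mL in PBS with eight-arm PEG (7 mM norbornene), 5 mM crosslinker thiols, 2 mM laminin-derived peptide, and 2 mM LAP. This is a starting recipe to adjust for stiffness.
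2. Cure thin 20–40 µL gels at 365 nm and 10 mW/cm² for two minutes.
3. To raise f, incubate each for 72 hours in 500 µL RPMI with 10% serum and 200 nM PMA. Leave some without PMA.
4. To limit PMA's effect on q, wash at least twice and stimulate in PMA-free medium.
5. To track s, count live and dead cells in confocal stacks on days 1, 3, and 7.
6. To assess f, release cells with collagenase and compare CD11b and CD68 by flow cytometry against the untreated gels and plastic-differentiated macrophages.
7. Divide A by viable cell number, which reflects q when f is similar across groups.

Both s and f need checking at every stiffness. Support comes from one cell line in a gel near 2.6 kPa, and findings elsewhere are mixed, so she should also pilot both orders in her own formulations.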